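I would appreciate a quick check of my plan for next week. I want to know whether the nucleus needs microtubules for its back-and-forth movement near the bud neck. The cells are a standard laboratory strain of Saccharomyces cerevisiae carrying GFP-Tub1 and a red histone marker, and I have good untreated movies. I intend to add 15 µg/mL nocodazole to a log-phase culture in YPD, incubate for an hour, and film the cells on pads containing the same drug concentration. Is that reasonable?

Yes, go ahead at that concentration, which is about 50 µM. It becomes a concern when it is carried over to a filamentous fungus that is filmed within minutes of mounting. Podospora anserina then needs roughly 350 µM, and bundles left by weaker treatment could go on transporting cargo. Your cells are budding yeast, the organism for which this dose is established, so you have no reason to explore hundreds of micromolar.

Add 10 µL of a 1.5 mg/mL DMSO stock per mL of final culture, and give the control 1% DMSO. Keep the drug in the pads as planned, since microtubules regrow when it is removed. Track the nuclear center relative to the bud neck, and compare speed and range of movement between cells with similar bud sizes, because treated cells accumulate with large buds.

Reports on nocodazole sensitivity vary among labs, so take the routine look at GFP-Tub1 as you film. Spindles and cytoplasmic microtubules should be gone, although spindle pole dots may remain. You can then interpret the comparison in the usual way.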